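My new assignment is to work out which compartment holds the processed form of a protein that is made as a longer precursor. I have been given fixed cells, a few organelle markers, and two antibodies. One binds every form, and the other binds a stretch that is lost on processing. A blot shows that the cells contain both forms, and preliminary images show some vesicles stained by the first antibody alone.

Most people would start by overlaying the channels and calling those vesicles processed. But what else would make my second antibody fail there? Its epitope might be folded away or covered by a partner in that compartment. It would still work on a denatured blot, and I would mistake precursor for product.

So I first need to see how the stains behave when there is no product to find. I will screen parental and mock-transfected cells on a reducing blot for precursor without a detectable cleaved band. Those cells will get exactly the same staining and imaging as mine, across at least three independent cultures.

For each stain, I will calculate 100 × standard deviation / mean over the cytoplasm in summed stacks, plus Pearson's correlation with the organelle marker in three dimensions.

The decision rests on whether the antibodies still differ in the control. If they do, I can report only that the precursor epitope is absent or inaccessible. If they differ only when cleavage occurs, I have a candidate location to verify by blotting purified vesicles.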